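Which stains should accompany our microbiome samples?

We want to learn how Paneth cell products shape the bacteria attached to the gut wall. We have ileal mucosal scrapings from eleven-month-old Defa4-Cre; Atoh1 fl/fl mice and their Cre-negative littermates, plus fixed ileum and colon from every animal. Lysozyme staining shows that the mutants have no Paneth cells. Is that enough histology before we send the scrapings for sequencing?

Best answer: No, because lysozyme cannot show what else is missing. Goblet and enteroendocrine cells also require Atoh1. Although this cross can be Paneth-specific in young adults, by eleven months you should expect broad secretory loss in the small intestine, with the colon spared. Missing mucus alone could change which bacteria reach the wall.

Stain for MUC2, chromogranin A and DCLK1 too, and compare counts per crypt-villus unit with the littermates. Each animal's colon provides a positive control for those three stains. Judge DCLK1-positive tuft cells separately, since they can develop in the ileum without Atoh1.

If several lineages are depleted, describe your sequencing as a study of small intestinal secretory cell loss. For the Paneth question, sample mice at 6 to 10 weeks, once the same panel confirms that their other lineages are intact. Corroborate the result with Cre-activated cell ablation, which should leave no mutant clones.

The evidence for this progression is thin and comes from mice with TNF-driven inflammation, so let your own sections decide.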